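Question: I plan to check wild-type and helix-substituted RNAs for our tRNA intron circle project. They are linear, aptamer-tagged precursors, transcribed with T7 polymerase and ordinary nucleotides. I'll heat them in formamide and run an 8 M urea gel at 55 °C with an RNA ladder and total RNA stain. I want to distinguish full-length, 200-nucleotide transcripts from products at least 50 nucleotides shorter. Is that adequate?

Best answer: You're inferring length from migration across sequence variants, which fails if other differences survive in the gel. That matters for the spliced circles from cells. A few substitutions can slow them, and they can form doublets, all with one junction sequence. Retained structure or modification is probably why, so nobody should infer moved cuts from their bands alone.

Your transcripts, however, have free ends and no modified bases. Short linear RNA in a hot urea gel is the textbook case in which migration follows length, and any small effect of base composition is far below a quarter of the molecule.

Run it as planned, read the sizes from the ladder, and accept preparations whose main band is near 200 nucleotides.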